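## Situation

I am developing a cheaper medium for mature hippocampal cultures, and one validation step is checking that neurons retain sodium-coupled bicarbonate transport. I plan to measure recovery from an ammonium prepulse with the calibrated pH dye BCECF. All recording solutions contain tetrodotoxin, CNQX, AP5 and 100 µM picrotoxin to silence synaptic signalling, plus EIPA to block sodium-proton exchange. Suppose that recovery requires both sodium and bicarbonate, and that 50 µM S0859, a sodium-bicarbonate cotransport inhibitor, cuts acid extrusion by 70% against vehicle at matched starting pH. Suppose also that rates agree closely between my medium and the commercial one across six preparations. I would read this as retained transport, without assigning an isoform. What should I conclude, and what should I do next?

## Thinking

My reading leans hardest on the idea that bicarbonate-dependent recovery means bicarbonate is actually being carried in with sodium. I have not measured that flux directly, so I should see whether another mechanism could produce the same results.

The best rival is acid leaving with lactate. I know that S0859 is imperfectly selective and can inhibit monocarboxylate transporters, and a different medium could alter glycolysis. But those carriers need neither sodium nor bicarbonate. To rescue this account, I would need both ion substitutions to suppress lactate export indirectly, and to do so similarly in both media. Sodium-coupled bicarbonate uptake explains all three observations without that coincidence.

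Residual sodium-proton exchange would explain the sodium requirement, but EIPA is present throughout, and any exchange escaping it should still drive recovery without bicarbonate. Bicarbonate movement through GABA-A receptors is blocked by picrotoxin, and at ordinary resting potentials it would tend to acidify the cell anyway. Could S0859 instead change pH by altering network activity? With spikes and fast synaptic transmission already silenced, there is little left for it to change. Matching the starting pH also removes the worry that treated cells simply received a weaker stimulus.

Astrocytes have vigorous bicarbonate transport, so a whole-well signal could mislead me. However, BCECF imaging ordinarily means measuring identified neuronal cell bodies, which is how I would read this assay, and nothing here suggests otherwise. A different isoform might compensate in my medium, and sodium-driven chloride-bicarbonate exchange might contribute, but both fall within the claim I am making. The uninhibited 30% needs no special explanation, since I never required complete block.

None of these rivals comes close to the straightforward account. I am confident in concluding that neurons in my medium retain sodium-coupled bicarbonate transport, with recovery comparable to that in the commercial medium under these conditions. I will report the six paired comparisons and the confidence interval on their difference, leave the isoform unassigned, and move on to the next validation step without adding an experiment.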